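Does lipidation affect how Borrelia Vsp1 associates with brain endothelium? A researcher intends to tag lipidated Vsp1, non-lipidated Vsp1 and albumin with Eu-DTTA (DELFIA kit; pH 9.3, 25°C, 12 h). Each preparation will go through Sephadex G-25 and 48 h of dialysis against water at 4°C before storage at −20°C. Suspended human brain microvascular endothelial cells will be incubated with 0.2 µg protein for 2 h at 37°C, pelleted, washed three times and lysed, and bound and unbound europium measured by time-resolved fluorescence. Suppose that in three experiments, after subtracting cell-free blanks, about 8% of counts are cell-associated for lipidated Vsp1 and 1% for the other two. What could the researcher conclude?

The comparison rests on whether europium in the washed pellet represents protein held by cells. The main concern is that acyl chains make proteins self-associate and stick to plastic, particularly after dialysis against water and freezing. Lipidated Vsp1 might therefore sediment or remain on the tube without binding endothelium. However, this would have to account for about seven percent of the input, and the cell-free blanks, taken through the same steps, already subtract such material. A cell pellet could trap some extra aggregate, but small lipoprotein micelles should not sediment at cell-pelleting speeds, and three washes make passive trapping an unlikely explanation for an eightfold difference.

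A second concern is unequal labelling. Expressing association as a fraction of each preparation's own counts largely cancels differences in europium per molecule. Free chelate could still depress the control percentages, but it would need to make up nearly 90% of their counts to create this gap. That is implausible after gel filtration and 48 h of dialysis.

Finally, 12 h at pH 9.3 could hydrolyse some ester-linked fatty acids. Loss should be limited under these mildly alkaline conditions, and it would make the two Vsp1 forms more alike, so it cannot readily explain the difference.

The researcher could reasonably conclude that lipidation increases the association of Vsp1 with these endothelial cells, by about eightfold under the conditions used, while non-lipidated Vsp1 associates no more than albumin does. The 8% corresponds to roughly 16 ng of the 200 ng added. Because incubation was at 37°C, this includes both surface-bound and internalised protein. The result does not distinguish receptor binding from insertion of the acyl chains into membranes, or establish passage across the blood-brain barrier.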